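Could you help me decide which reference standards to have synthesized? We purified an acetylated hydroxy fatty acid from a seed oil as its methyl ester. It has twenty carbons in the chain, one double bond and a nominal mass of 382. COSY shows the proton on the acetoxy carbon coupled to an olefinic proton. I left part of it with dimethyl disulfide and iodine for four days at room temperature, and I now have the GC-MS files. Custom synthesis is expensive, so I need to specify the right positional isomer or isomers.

Hold the order until you have located the oxygen in a separate, hydrogenated portion. Your COSY shows an allylic acetate, which mostly exchanges acetate for a methylthio group under these conditions and keeps a double bond. Sulfur lands at either end of the three-carbon allylic unit, so one pure compound gives two thioethers. Reading them as ordinary adducts could have you buying the wrong standards.

1. Search first for molecular mass 370, which is 12 below your ester, instead of the ordinary adduct at 476. Expect these thioethers to make up somewhat over half the mixture. Tris(methylthio) products, at 464, should be only about a quarter.
2. Find the two ions from cleavage beside the sulfur-bearing carbon. They fall at 86 + R and 86 + R′, where R and R′ are the masses of the groups flanking the unit. Your two flanking masses should total 284.
3. Read spectra across each peak, and label overlaps as mixtures. A small, earlier peak with a matching spectrum is probably cis material.
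4. Confirm the flanking masses from the tris fragments at 60 + R and 60 + R′.
5. Check the thioethers by proton NMR in CDCl3. Look for olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, CH–S near 2.99 and SMe near 1.97.
6. Hydrogenate untreated material over Adams' catalyst before any hydrolysis, then acetylate and methylate. The alpha-cleavage ions place the oxygen at one end of the unit. Order the isomer whose double bond joins the other two carbons.

If you also work with the free alcohol, it should give mainly the normal bis(methylthio) adduct in a day. Acetonitrile/HCl hydrolysis destroys that adduct, however, and again leaves mostly thioethers. These proportions rest on limited evidence, so recheck them if you alter time, temperature or iodine loading.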